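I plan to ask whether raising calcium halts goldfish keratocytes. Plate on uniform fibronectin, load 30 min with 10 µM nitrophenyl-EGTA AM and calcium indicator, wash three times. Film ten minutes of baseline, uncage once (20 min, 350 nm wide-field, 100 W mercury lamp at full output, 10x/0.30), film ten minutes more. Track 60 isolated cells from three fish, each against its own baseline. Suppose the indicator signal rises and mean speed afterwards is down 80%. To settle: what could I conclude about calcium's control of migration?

Comparing each cell with its own baseline handles differences in starting speed, but between your two films the cells receive both released calcium and twenty minutes of ultraviolet light. A brief flash would worry me little. Here, even through a 10x/0.30 objective, a rough estimate is 0.1 to 1 W/cm², giving on the order of 100 to 1,000 J/cm². Tens of J/cm² of near-UV can already stress cultured cells through oxidants generated by flavins and other absorbers, and your indicator may add photosensitisation. That is ample to explain an 80% slowdown.

The indicator rise doesn't separate these explanations, because injured cells also leak calcium from the medium and their stores. The cage will probably be largely spent early in the exposure, so its calcium may have been pumped away before you resume filming. A signal still high then would make me more suspicious of injury. Ordinary slowing over a forty-minute session is a much smaller concern and is unlikely to approach 80%.

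You could conclude only that prolonged UV slows these loaded cells and raises their indicator signal, with photodamage a likely cause. To test calcium's role, find the shortest exposure that produces a transient, aiming for seconds or less with a higher-aperture objective or flash source, and film straight through it. Give the same exposure to indicator-loaded cells without the cage. If those keep crawling, while caged cells slow as calcium rises and recover as it falls, you would have good evidence that raising calcium is sufficient to inhibit migration.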